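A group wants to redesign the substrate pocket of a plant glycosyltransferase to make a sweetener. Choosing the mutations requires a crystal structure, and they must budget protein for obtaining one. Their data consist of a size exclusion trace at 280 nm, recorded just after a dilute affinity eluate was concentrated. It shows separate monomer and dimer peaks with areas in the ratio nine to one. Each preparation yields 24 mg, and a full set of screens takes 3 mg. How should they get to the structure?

Begin with what the trace measures. Absorbance counts subunits, so the mass fraction in dimers is f = dimer area/(monomer area + dimer area). A mass m supplies at most fm of dimer, apparently 2.4 mg here, which is too little.

But f need not be fixed. For reversible association,

d[D]/dt = k_on[M]² − k_off[D].

With total subunit concentration C = [M] + 2[D] and K = k_off/k_on, equilibrium requires

f/(1 − f)² = 2C/K.

Concentration therefore favours dimer, which becomes the majority by mass once C exceeds K.

Next consider time. Rapid exchange would give one peak that shifts with concentration. Resolved peaks imply slow exchange, so the trace may still reflect the dilute eluate. Over several days, dimer could overtake monomer. If f reached one half, a 12 mg reserve would contain 6 mg.

Finally, the same rate equation drives each isolated pool back towards a mixture. The pools are distinct samples only for a while, and merging them discards that distinction. If just one crystallizes, storage may erase its advantage. Waiting must therefore precede the last separation.

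The steps follow:

1. Hold 12 mg at 4 °C and several mg/mL. Separate and screen the rest immediately.
2. Measure f daily for at least three days at constant concentration and injection volume. Check for proteolysis and disulfides on reducing and nonreducing gels.
3. Fractionate at the plateau, or earlier if void material rises or recovery falls. Omit the valley.
4. Immediately screen both species at equal mass concentration and temperature. Flash-freeze spare aliquots and check a thawed one by column.
5. Rerun each pool after one and three days. If they interconvert, use only fresh or promptly frozen material.
6. Record species and time since elution, keep trays for months, and retry faltering hits with fresh protein.

The equations cannot predict which form will deliver the structure, and practical evidence is slight. The time course and paired screens must decide.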